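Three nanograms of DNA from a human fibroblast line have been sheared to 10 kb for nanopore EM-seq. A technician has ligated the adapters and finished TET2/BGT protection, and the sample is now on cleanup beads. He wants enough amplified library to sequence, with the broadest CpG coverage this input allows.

**1. How should he denature the sample?**

He should elute in 6.6 µL, add 13.4 µL formamide (about 67% final), heat at 80 °C for 10 minutes, and chill immediately.

**2. Why not use the standard 20% at 85 °C?**

It yields less library and apparently fewer distinct molecules, probably because heat breaks long strands that PCR then cannot amplify. Evidence is limited, so he can compare duplicates at matched depth using split spare DNA.

**3. Must he remove the formamide?**

No. APOBEC tolerates it when he adds deamination reagents directly to 100 µL.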